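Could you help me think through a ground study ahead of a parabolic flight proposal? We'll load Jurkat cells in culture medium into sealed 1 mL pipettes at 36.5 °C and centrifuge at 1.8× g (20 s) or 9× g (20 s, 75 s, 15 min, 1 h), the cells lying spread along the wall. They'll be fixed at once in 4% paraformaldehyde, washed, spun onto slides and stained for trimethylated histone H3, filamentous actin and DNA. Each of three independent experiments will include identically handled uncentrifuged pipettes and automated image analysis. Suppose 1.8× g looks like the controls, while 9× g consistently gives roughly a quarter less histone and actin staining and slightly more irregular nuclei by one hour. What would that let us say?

Let's ask what differs between spun and control cells besides gravity. A pellet could become short of oxygen, but our cells lie spread along the wall. Controls lying the same way also settle, at roughly a centimetre per hour across a bore of a few millimetres, so both spend most of the hour against plastic. Sealing, fixation and slide preparation should largely cancel.

Could we be seeing dying cells? At 9× g, a cell's buoyant weight is only a few piconewtons, and Jurkat cells routinely tolerate pelleting at hundreds of g. To lower mean staining by a quarter, apoptosis would need something like a quarter of the cells to lose all signal within an hour. That is implausible at this load, and we would expect condensed or fragmented nuclei rather than slight irregularity.

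We could therefore say that an hour at 9× g reduces trimethyl-H3 and F-actin staining and modestly alters nuclear shape, consistent with a response to sustained loading, although the mechanism remains open. Because 1.8× g lasted only 20 seconds, we couldn't infer a force threshold. For the proposal, we can say that one exposure resembling a pull-up caused no detectable change, leaving repeated parabolas and microgravity to be tested.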